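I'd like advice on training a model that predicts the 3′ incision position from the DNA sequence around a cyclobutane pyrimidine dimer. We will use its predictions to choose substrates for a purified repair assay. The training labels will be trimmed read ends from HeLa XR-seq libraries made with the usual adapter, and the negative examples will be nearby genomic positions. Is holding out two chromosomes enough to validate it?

Fix the labels first. In human dimer libraries, the genome immediately after short reads is heavily enriched for the first three bases of the 3′ adapter, probably because mispriming makes part of the insert look like adapter to the trimmer. Your model could learn this as a cutting rule. Held-out chromosomes carry the same signature and would reward the mistake, steering your choice of substrates.

For every alignment, extract the three reference bases directly beyond the 3′ end in the read's orientation. Delete the example if they match the adapter's opening three, and do so at all read lengths. Put the negative positions through the identical test. Otherwise that triplet will occur only among negatives, and the model will learn that it prevents cutting.

Expect substantially cleaner labels, with some surplus of two-base matches left over, so distrust any learned feature that resembles the adapter just past the cut. Make your chromosome split after both classes are screened, and select substrates with the model trained on those data.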